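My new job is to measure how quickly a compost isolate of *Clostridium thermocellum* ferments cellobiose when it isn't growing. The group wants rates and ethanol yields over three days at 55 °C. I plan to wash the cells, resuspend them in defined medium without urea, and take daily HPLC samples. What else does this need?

Three days without nitrogen is the catch. Washed wild-type cells on 5 g/L cellobiose at 55 °C quit after about a day, leaving roughly half. My isolate could differ, and sulfur limitation, the recommended alternative, lacks a matched comparison, so I'll run both.

For sulfur limitation, I'll keep urea, omit sodium sulfate, cut cysteine tenfold to 0.01 g/L and allow about one doubling. Rates still fall, so I'll calculate rates and yields by interval, using moles of cellobiose consumed minus half the moles of glucose released. If only urea-free bottles stall, I'll limit sulfur.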